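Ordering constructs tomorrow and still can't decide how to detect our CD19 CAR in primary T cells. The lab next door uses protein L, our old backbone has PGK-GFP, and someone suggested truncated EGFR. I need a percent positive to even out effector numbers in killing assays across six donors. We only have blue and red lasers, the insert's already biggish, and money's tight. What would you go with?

I'd add nothing to the construct and stain the CAR directly with an Alexa Fluor 647 antibody against your scFv linker (check whether it's G4S or Whitlow/218). That suits your red laser and measures actual surface CAR, and one titrated vial should cover six donors.

Protein L is cheaper and binds the usual FMC63 scFv, so borrow some to try before buying. It can give more background, and needs three washes beforehand to remove serum immunoglobulin. If neither separates cleanly, use an anti-FMC63 antibody. PGK-GFP and truncated EGFR each add over a kilobase, worthwhile mainly for imaging or enrichment, respectively.

Stain just before each assay with a viability dye, gating against each donor's untransduced cells. Then use those cells to dilute every product to the same percent positive, so total T cell numbers match too.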